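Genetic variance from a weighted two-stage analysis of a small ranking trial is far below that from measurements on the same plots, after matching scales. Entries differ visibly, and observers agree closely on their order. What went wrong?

The likeliest cause is near-complete separation. Rankings measure distance only through upsets. When observers agree, some entries almost always win or lose, so their first-stage scores get huge standard errors. Stage two then downweights the most distinct entries and mistakes real differences for noise.

Check in this order:

1. Plot standard errors against scores. A U shape is normal, but enormous errors at the extremes indicate separation. Keep those entries, since deleting them also trims the spread. Fit a one-stage Thurstonian or Plackett-Luce model with random entries and a weakly informative variance prior.
2. Change the reference entry. If genetic variance moves, your weights ignore shared reference error, so use quasi-variances or carry forward the full covariance matrix.
3. Weaken any first-stage priors or pseudo-rankings. If variance rises sharply, the scores were already shrunk.

If it remains unclear, convert the plot measurements to ranks and rerun. A similar shortfall implicates the method. With rankings of three, about 30 replicates per entry generally suffice, but you may need over 100 once genetic SD exceeds twice the residual SD. With near-perfect agreement, trust ranks for order and measurements for variance.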